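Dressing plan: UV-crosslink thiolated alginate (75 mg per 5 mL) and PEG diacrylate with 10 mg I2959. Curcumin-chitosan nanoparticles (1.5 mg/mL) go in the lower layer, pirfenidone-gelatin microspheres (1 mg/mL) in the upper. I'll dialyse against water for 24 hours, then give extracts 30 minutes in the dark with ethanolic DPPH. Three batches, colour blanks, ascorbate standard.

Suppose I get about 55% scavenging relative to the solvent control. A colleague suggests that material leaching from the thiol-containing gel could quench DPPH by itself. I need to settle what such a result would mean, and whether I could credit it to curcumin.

DPPH was developed for small, alcohol-soluble antioxidants. It relies on a clear solution and responds to almost any hydrogen or electron donor. My extract comes from a mixture of polymers and drugs, so I have to ask what actually reaches the cuvette.

Thiols do reduce DPPH, and neither colour blanks nor ascorbate would expose that. At a rough 100 to 400 µmol per gram, my alginate starts with 8 to 30 µmol of thiol. If the nanoparticles are roughly 5% curcumin, 5 mL holds about 1 µmol of it. Something like a tenth of the thiol would therefore have to survive and enter the extract to rival full curcumin recovery, or about a hundredth if I recover only a tenth of the curcumin. However, with acrylate in excess, curing should consume most thiols and anchor the chains. Dialysis removes small thiols and initiator fragments, and alginate barely dissolves in ethanol, whereas curcumin resists washing out in water and extracts well into alcohol. That favours curcumin, although less strongly for an aqueous extract.

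Curing could narrow that margin, because curcumin absorbs UV and intercepts radicals, so some may be destroyed while the lower layer cures less completely. A firm gel giving a yellow extract with a band near 425 nm would argue against serious loss. Any polymer precipitating in ethanol would raise absorbance and understate scavenging, but spinning the samples and using my blanks should handle that.

I would read 55% as real scavenging by the dressing extract, probably mostly from curcumin, with leached thiols a minor contributor. Before crediting a definite amount to curcumin, I would test an identically cured and dialysed gel containing empty chitosan nanoparticles and the same pirfenidone microspheres. I expect it to scavenge much less, and the difference would estimate curcumin's contribution.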